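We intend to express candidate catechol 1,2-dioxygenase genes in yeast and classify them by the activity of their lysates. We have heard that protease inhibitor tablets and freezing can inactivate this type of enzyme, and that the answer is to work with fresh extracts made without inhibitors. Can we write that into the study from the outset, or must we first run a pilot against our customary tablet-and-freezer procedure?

The study will treat a missing rate as evidence about a gene, so any loss during handling could become a wrong classification. We will therefore adopt fresh, cocktail-free lysate without a pilot. For His-tagged Acdo1p produced in its native Blastobotrys raffinosifermentans, cOmplete EDTA-free can remove more than nine tenths of the activity, liquid-nitrogen freezing abolishes it, and a day as lysate at 4°C roughly halves it. Related enzymes warrant the same precautions. It is the use of tablets or freezing, even with cryoprotectant, that would need checking first.

**Preparation.** Fresh cells will be lysed cold, near pH 7.5, without cocktail or EDTA, in batches small enough to assay immediately. EDTA, nickel, zinc and polyethylene glycols will be excluded from reactions because they strongly inhibit Acdo1p.

**Measurement.** We will record absorbance at 260 nm at 20-25°C in 50 mM Tris-HCl, pH 7.5, containing 0.5 mM catechol. Every batch will include empty-vector and known-active controls. A control from another species will not be taken as proof that the buffer suits our candidates.

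**Calculation.** After subtraction of the empty-vector slope, U/mL = (absorbance change per minute × assay volume) / (16.8 × path length in cm × sample volume), with both volumes in the same units.

**Proteolysis.** An inhibitor will be admitted only where it is needed and where activity holds in a split fresh lysate, with one half receiving water and the other our usual dose for the usual time.

**Storage.** Enzyme needed later will be promptly purified by metal affinity, desalted into PBS at pH 7.4 and refrigerated at 4°C. Acdo1p stays almost fully active for about eight weeks this way, and other candidates will be rechecked before use.

**Interpretation.** Iron loading, tag position and alternative substrates will be pursued only for soluble candidates that remain inactive under these conditions. Any negative from treated, frozen or stored lysate will be set aside and repeated from new cells.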